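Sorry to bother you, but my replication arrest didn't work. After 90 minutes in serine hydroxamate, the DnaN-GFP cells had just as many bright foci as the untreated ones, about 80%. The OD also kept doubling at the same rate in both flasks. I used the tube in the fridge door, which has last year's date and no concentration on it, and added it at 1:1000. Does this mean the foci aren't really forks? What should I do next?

No, this says nothing against the foci being forks. The OD kept doubling, so the cells never experienced the starvation that serine hydroxamate should cause. The likeliest problem is too little drug: the usual dose is about 1 mg/mL, so a 1:1000 dilution would need an implausible 1 g/mL stock. The old solution may also have degraded.

For the next attempt:

- Make a fresh 50 mg/mL stock of DL-serine hydroxamate in water, filter it, and add it at 1:50 to cells at an OD of about 0.2.
- Use defined medium without serine if you can, because serine competes with the drug.
- Follow the OD beside an untreated flask. Growth should slow sharply within 15 to 30 minutes, so check that before imaging.
- Image at 0, 90 and 180 minutes, with drug in the agarose pad so the cells don't recover.

In E. coli, the treatment mainly blocks new initiation while existing forks finish, so expect foci to decline gradually. In B. subtilis, it also stalls elongation, making focus loss a less clean test.

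If fresh drug doesn't stop growth, switch to a runout. For E. coli, use 150 µg/mL rifampicin and 15 µg/mL cephalexin for three to four hours, and confirm whole-chromosome peaks by flow cytometry.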